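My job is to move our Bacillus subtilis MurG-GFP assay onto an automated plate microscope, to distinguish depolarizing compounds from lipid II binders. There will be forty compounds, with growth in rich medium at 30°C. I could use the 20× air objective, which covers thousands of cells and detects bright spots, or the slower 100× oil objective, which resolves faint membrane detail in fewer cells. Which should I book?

The fast option keeps only the most conspicuous part of the response. When different causes converge on that part, more observations just give a more precise measurement of something they share.

Here the shared part is the large MurG focus. I might expect a depolarizer to wash the spots away, but valinomycin clusters the fluid domains that MurG occupies, probably by way of MreB. Vancomycin and nisin make large foci as well. At 20× I would probably see spotty cells with all three, and could end up calling every hit a wall inhibitor.

I'll book the 100×. Under valinomycin MurG remains on the membrane, with small foci among the large ones. Those small foci vanish with vancomycin, while nisin brings cytosolic fluorescence, so I need to see all three kinds of signal. Since growth in plates could alter the patterns, the first run will contain only these references and matched controls, with 300 mM KCl for valinomycin. I'll treat near OD600 0.3, image at 10 and 30 minutes, and set the exposure so that untreated cells show their small foci clearly. The unknowns can follow once the references are distinguishable.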